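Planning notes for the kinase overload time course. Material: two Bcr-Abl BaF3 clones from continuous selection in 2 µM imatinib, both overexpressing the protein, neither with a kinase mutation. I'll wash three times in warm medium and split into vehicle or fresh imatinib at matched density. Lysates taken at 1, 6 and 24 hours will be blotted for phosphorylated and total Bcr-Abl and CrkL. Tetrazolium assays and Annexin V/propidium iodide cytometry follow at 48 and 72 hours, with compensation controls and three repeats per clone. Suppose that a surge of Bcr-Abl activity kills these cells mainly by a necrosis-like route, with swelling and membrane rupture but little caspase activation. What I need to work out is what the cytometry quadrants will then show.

The quadrants depend on the order of two events. Annexin V binds phosphatidylserine, which healthy cells keep on the inner face of the plasma membrane, and propidium iodide (PI) enters only once that membrane has failed. In apoptosis, caspases drive phosphatidylserine to the surface while the membrane is still intact, so cells spend time as Annexin-positive, PI-negative events. When a cell swells and ruptures with little caspase activity, that interval is brief or absent. PI enters, and Annexin V also gets in and binds the inner face, so the cell acquires both stains at about the same time.

Could the clones instead depend on some off-target action of imatinib? That would matter if loss of such an action caused the death by a different route. Here the premise is that the Bcr-Abl surge kills them, which fits overexpression without a kinase mutation, and the blots will check that the surge comes first. The dyes also report only the state of the membrane, whatever the trigger, so the prediction is unchanged.

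Swollen cells may show increased forward scatter before rupture and reduced scatter afterwards, so the gate needs to include dead cells. Late apoptotic cells are double-positive too, which means these time points can be consistent with necrosis without proving it by themselves.

The imatinib cultures should stay mostly in the double-negative quadrant. In vehicle, both clones should lose cells from that quadrant as the tetrazolium signal falls relative to the controls, with more death by 72 hours unless it is already nearly complete at 48. There may be a few PI-only events, but the Annexin-only quadrant should remain sparse at both times. **Most of the dying cells will accumulate in the Annexin V-positive, PI-positive quadrant, with no prominent early apoptotic population.**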